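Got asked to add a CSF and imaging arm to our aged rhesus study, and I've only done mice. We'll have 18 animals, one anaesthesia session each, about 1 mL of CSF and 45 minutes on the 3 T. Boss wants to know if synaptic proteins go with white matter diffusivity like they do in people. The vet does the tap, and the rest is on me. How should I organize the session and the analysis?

Scan first and tap afterwards under the same anaesthetic, so the puncture can't affect the images. Keep time of day, anaesthetic, tap site and time to tap consistent, and log temperature and end-tidal CO2, since physiology affects diffusion.

Allow about 10 minutes for setup, 8 for a 0.5 mm T1, 20 for diffusion and the rest for a T2 or repeats. I'd use 1.2 to 1.5 mm isotropic voxels, about 60 directions split between b = 1000 and 2000, and reversed phase-encoding b0 images. Test on a phantom beforehand. If signal is poor, use b = 1000 alone.

Collect CSF into low-binding polypropylene, note any blood, spin at 2,000 g for 10 minutes, and freeze 100 µL aliquots at minus 80°C. Check your assays on spare rhesus CSF, then run everyone in duplicate on one plate. Targeted mass spectrometry is the fallback if human antibodies fail.

Prespecify one protein, such as NPTX2, against mean diffusivity in eroded white matter masks, using a macaque template and adjusting for age. Add ventricular volume (corrected for intracranial volume) and sex separately as sensitivity checks. In older people, large ventricles may dilute CSF proteins while fluid in edge voxels inflates diffusivity, mimicking the association you want. That's uncertain in macaques, and adjusting can also remove real effects of atrophy, so report the slope both ways.

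Tell your boss now that 18 animals gives 80% power only for correlations of about 0.6 or more. Report the estimate and interval, because a null result won't show that monkeys differ from people.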